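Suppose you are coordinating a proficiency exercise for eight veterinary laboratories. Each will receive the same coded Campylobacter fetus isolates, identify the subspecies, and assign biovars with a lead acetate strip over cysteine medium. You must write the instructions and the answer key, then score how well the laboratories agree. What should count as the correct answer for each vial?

Remember that laboratories can agree and all be wrong. At the customary 72 hours, some intermedius isolates have yet to blacken the strip, so everyone may confidently call them biovar venerealis. Give those isolates five days and most turn positive. True biovar venerealis does not. Your most valuable instruction is therefore to look at every negative again on day five.

Now build the key. Establish subsp. venerealis by requiring both nahE and ISCfe1, preferably with ISC2 primers, since subsp. fetus generally darkens strips as well. Carry three controls to day five: medium alone and biovar venerealis, which must stay white, and a known intermedius producer, which must blacken. If they misbehave, check purity and reagents.

Positive isolates go into the key as intermedius. For the rest, amplify the L-cysteine transporter. A 310 bp band means venerealis, while 714 bp favours intermedius, and you list the white strip beside it.

So ask participants to follow those same steps and submit both readings, and mark their final calls against this key.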